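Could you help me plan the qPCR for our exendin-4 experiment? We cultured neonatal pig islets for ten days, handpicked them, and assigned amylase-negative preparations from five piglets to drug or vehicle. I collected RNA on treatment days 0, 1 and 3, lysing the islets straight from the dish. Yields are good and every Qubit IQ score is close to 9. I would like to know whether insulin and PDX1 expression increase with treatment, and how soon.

Most people would take these yields and scores as sufficient and proceed to ordinary relative quantification. For your samples, that is reasonable.

The time to distrust IQ is when material is rich in RNase, because the score can stay acceptable in badly degraded RNA. Neonatal pig islets on the day of isolation and the day after typically have RNA integrity numbers of only 2 to 3, and are presumed degraded until electrophoresis clears them. The acinar cells thought to be responsible are largely gone by the third day of culture. Your treatment day 0 is culture day 10, and the preparations are amylase-negative, so that cause is absent. The small body of evidence against IQ does not show it failing in clean material.

1. Keep all three time points. Treat the RNA with DNase and reverse transcribe equal amounts in one batch, including controls without reverse transcriptase.
2. Check each primer pair with a dilution series and a melt curve. You want a single product and an efficiency near 100 percent.
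3. Run insulin, PDX1 and two reference genes in technical triplicate with no-template controls. Keep each piglet's drug and vehicle samples on the same plate.
4. Confirm, as in any qPCR, that the raw reference Ct values hold steady across days and treatments.
5. Subtract the mean reference Ct from each target Ct to get ΔCt. Subtract the vehicle ΔCt for the same piglet and day to get ΔΔCt, and calculate fold change as 2^(−ΔΔCt).
6. Test the effects of treatment and time on the ΔCt values with a repeated-measures model, using the piglet as the biological replicate.
7. Give both culture age and treatment day in your methods. State that RNA quality was assessed by IQ and that integrity was unconfirmed by electrophoresis.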